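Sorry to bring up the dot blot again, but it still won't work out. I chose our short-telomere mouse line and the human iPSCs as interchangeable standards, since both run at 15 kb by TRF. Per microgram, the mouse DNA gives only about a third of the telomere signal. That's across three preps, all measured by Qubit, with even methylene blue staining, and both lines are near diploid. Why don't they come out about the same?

Most likely the two 15 kb readings don't represent the same amount of telomere repeat. TRF measures the repeats plus adjoining DNA out to the first restriction site, while the dot blot counts only repeats. Mouse subtelomeres have few restriction sites, adding roughly 10 kb in C57BL/6 DNA cut with HinfI, against a few kb in humans. That would leave about 5 versus 12 kb of repeats, close to your ratio. Chromosome ends per microgram are nearly equal in the two species, and your checks make loading an unlikely cause.

TRF can also overstate a broad distribution, because long telomeres bind more probe, so a minority of long mouse ends could hide many short ones. Conventional gels compress around this size too, so the iPSCs may be longer than they appear.

The offset may differ with your strain and enzymes. To check, run both on one pulsed-field gel beside mouse samples of the same background spanning a range of lengths, all equally loaded. Calculate means corrected for length, as total signal divided by the sum of signal/length. Regress the mouse means on total lane signal, and the intercept at zero signal estimates the subtelomeric length to subtract. You can also compare your usual digest with a different frequent-cutter mix. A larger downward shift in the mouse suggests flanking DNA, while different smear shapes point to averaging. No shift is inconclusive, since satellite DNA can resist both digests. If doubt remains, nanopore telomere sequencing would measure the repeat tracts directly.

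Meanwhile, your dot blot is probably working. Stop treating the standards as interchangeable, aliquot one large reference prep per species, and run a twofold dilution series on every membrane, reporting relative telomere content.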